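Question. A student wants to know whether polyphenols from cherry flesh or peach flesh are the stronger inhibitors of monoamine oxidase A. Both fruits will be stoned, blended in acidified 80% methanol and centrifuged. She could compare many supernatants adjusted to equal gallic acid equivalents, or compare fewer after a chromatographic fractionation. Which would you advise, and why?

Model answer. The first design treats the activity of a mixture as a property of one part. Other active parts then swell the estimate, and unequal contributions can reverse a comparison. Ranking secreted peptides by whole-transcript RNA counts has this weakness: an unexplained excess of reads outside the coding region can promote a minor product.

Matching phenolic content leaves other extracted substances unmatched. Clarified acidified-methanol extracts of apple contain considerable thaumatin-like protein, and the isolated protein fraction inhibits monoamine oxidase A. That is grounds for suspecting cherry and peach, without proving anything about them. A fruit yielding more inhibitory protein could wrongly appear to have better polyphenols.

She should take the second route, choosing a separation that removes protein. She should first examine both extracts by reducing 15% SDS-PAGE with Coomassie, using apple's band near 33 kDa as a reference. Non-denaturing gel filtration should then separate any protein, with collection continued past one column volume because polyphenols lag. After confirming by gel that the phenolic pools lack protein bands, she should remeasure their gallic acid equivalents and compare their potencies, testing any protein fraction separately.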